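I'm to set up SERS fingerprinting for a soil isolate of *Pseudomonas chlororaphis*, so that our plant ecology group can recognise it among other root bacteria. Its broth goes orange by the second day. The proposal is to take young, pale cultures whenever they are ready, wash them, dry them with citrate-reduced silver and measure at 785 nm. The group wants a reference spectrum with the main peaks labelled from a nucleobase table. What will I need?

My first concern is the assumption that pale, washed cells must give nucleobase bands. In a pigment-producing pseudomonad, a normally secreted pigment can dominate the spectrum of washed, dried cells at one culture age and be insignificant later, when the broth is strongly coloured. I don't know whether this species behaves that way, but it makes phenazine pigments, which is reason enough to look.

So culture age comes first. I'll start at OD 0.15 and harvest at 3, 6 and 24 hours, adding a second-day sample to cover the orange stage. I'll do this on three separate days. Each harvest goes to OD 0.3, so that a density effect can't pass for an age effect.

For the preparation, I'll spin 1 mL at 9,000 × g for 3 minutes and wash three times in water, as leftover medium can look like bacteria. The pellet gets 80 µL of colloid. I need to spot 10 µL drops on aluminium foil within 10 minutes, allow 90–180 minutes of air drying, and measure the ring with a spot about 60 µm wide.

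The standards have to suit this organism. I'll get its own phenazines, starting with phenazine-1-carboxylic acid, plus guanine, adenine and uracil, and run them all on our colloid. I also want a colloid blank and a wash control, made from 60 µL of the last wash, filtered at 0.22 µm and dried with 80 µL of colloid.

If pigment bands turn up only with cells, I'll call them cell-associated. If they are in the wash as well, I'll wash more and repeat. If they never turn up, I'll compare the whole pattern with the nucleobases, without inferring that the isolate makes no pigment.

Then I'll pick the harvest time that agrees best between days, and give the group a reference labelled from the standards, with that time and OD 0.3 required for every sample they compare with it.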